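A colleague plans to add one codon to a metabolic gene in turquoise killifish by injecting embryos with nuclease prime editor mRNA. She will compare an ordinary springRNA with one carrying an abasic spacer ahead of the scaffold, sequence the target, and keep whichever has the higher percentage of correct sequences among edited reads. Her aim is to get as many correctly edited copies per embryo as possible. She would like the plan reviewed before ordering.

The plan omits the strongest candidate, a pegRNA with a short homology arm. In zebrafish embryos, that design gives several times as many exact short insertions as a springRNA, whereas the spacer suppresses scaffold insertions without measurably adding exact ones. Copying into the scaffold might have no bearing on how often exact edits form, or a drop in guide activity might hide a gain.

Her score would also mislead her. Removing faulty products shrinks the pool of edited reads, so the percentage correct can double in embryos that have no more correct copies than before. She should divide exact reads by all reads, including the unedited ones.

Killifish need not rank the guides as zebrafish do, which makes her comparison worth running with a third group. That group should receive a pegRNA for the same target and codon, with a 13–14 nt arm and a 10–13 nt primer-binding site. I recommend ordering all three guides, sequencing about ten separate embryos for each, and keeping the one with the most exact reads per total reads.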